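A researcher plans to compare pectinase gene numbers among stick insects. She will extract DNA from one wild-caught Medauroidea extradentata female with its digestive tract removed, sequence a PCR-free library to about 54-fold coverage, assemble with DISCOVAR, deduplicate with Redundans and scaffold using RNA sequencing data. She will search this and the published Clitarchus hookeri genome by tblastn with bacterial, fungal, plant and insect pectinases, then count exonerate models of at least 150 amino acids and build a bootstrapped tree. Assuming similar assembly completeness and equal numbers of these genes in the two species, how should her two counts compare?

I'll start with what this kind of assembly assumes. DISCOVAR was developed largely on human DNA, so it works best on a clean sample from one diploid individual with modest heterozygosity. Does this insect fit?

Cleanliness matters especially here, because stick insect pectinases were acquired from bacteria, and a contaminant gene could look convincing in a tblastn search. But she is removing the digestive tract, which holds most of the bacteria and the food plant. To inflate her count appreciably, the remaining microbes would have to be abundant enough to assemble and also carry several pectinases. Surface bacteria should contribute little coverage, and typical insect endosymbionts are unlikely sources of such genes. Her tree should also place stray bacterial copies outside the stick insect clades. I don't expect contamination to shift the comparison.

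Heterozygosity is less certain, since a wild female could have alleles divergent enough to assemble separately and be counted twice. However, a single diploid animal supplies at most two haplotypes, 54-fold coverage supports both, and Redundans is there to merge them. It might miss a few alleles or collapse a few very recent duplicates, but a large bias would need much of the family to be affected, and nothing given suggests that.

Could broken genes count twice? A polygalacturonase is roughly 350 to 400 amino acids long, so two pieces could each pass the 150-residue cutoff. That requires a break near the middle which RNA scaffolding fails to bridge, so I'd expect only occasional cases.

With equal gene numbers, similar completeness and the same search applied to both genomes, I expect her two counts to be about equal, perhaps differing by a few models. The plan is reasonable as it stands. I wouldn't interpret a small gap, but a large one, such as twofold, would be unexpected from these methods alone.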